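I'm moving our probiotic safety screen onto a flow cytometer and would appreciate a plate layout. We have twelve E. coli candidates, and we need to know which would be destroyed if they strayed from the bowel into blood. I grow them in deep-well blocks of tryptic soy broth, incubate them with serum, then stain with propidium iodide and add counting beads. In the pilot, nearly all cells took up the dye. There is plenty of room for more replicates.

Use the spare wells for a second growth medium. Whatever the detector, cells that serum kills after rich broth may multiply in it after minimal medium.

Grow each candidate in your broth and in M9 with 0.4% glucose, wash, and test both immediately against normal and heat-inactivated serum. Divide bead-normalized intact-cell counts at three hours by starting counts, because percentages hide multiplication. Verify by plating, and judge each strain on its best survival. Minimal medium seems to mimic gut cells better, but evidence is sparse, so confirm with uncultured bacteria from monocolonized mouse feces where possible.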